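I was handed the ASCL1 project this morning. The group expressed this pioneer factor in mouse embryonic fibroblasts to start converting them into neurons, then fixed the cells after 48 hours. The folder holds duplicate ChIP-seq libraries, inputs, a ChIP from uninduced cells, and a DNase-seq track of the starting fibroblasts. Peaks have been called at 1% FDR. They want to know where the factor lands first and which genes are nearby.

Peaks like these arise wherever immunoprecipitation recovers more fragments than the input predicts. Binding does that, but so do technical biases, and the FDR doesn't tell me how many sites would survive an independent test. When a protein depends on open DNA, peaks in closed chromatin are therefore suspect. They are mostly distal and pad the enhancer list, and I would drop anything that missed a DNase-sensitive region.

Does that reasoning hold here? ASCL1 is a pioneer, able to engage sites that are closed in fibroblasts. A peak outside the starting cells' open regions is an expected result, and those peaks may be the most interesting part of the answer. I have no grounds for removing them.

So I'll do the ordinary analysis. I'll remove blacklisted regions and peaks also seen without induction, keep those that reproduce, look for the expected E-box near the summits, and assign nearby genes. I'll ask for qPCR on a random sample. The DNase track will simply label each site as previously open or closed.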